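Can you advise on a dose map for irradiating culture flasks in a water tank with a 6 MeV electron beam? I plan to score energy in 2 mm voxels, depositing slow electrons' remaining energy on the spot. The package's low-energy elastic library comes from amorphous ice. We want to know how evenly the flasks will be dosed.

Your usual calculation is appropriate. Ice elastic data matter for nanometre thermalization distances, where they overshoot radiolysis estimates. Results there differ between labs, so you would check them against liquid-derived data for such a job.

Your voxels are millimetres wide and slow electrons deposit locally, so nanometre shifts in stopping position are irrelevant. Model the beam, tank and flasks, divide each voxel's deposited energy by its mass, and normalize to the measured beam output. Then compare flask doses with their statistical uncertainties. Proceed with the library you have.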